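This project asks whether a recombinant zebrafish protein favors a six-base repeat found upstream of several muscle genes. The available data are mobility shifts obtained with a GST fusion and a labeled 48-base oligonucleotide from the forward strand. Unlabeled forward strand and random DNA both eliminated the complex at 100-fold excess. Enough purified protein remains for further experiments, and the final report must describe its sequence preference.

**Primary comparison.** We will measure apparent dissociation constants (Kd) for the forward strand, reverse strand, duplex, and scrambles of identical length and composition. The existing gels cannot settle preference, since plentiful weak competitor can displace a preferred probe and the reverse strand, potentially the strongest ligand, was absent.

**Measurements.** Biotinylated DNAs will be immobilized at about 60 response units each for surface plasmon resonance. We will inject a blank and 50, 100, 200, 400 and 800 nM protein, with three minutes of association and ten of dissociation, extending the range as needed. Repeat count will vary at constant length to locate the binding plateau. GST alone will serve as a negative control.

**Estimation.** Equilibrium responses will be fitted to R = Rmax × P/(Kd + P), where P is protein concentration. Preferences will be expressed as Kd ratios. Binding too weak to fit will receive only a lower bound on Kd.

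**Interpretation.** We will describe binding as nonspecific among these DNAs only if affinities are similar throughout. Disagreement with the gels will prompt new shifts using the tightest ligand, subsaturating protein and graded competitor. No outcome will establish promoter occupancy in fish.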